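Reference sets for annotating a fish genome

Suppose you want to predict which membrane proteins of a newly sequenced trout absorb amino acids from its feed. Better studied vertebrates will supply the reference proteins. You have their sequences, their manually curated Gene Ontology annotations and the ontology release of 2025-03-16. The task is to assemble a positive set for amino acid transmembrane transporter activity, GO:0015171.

Settle which terms belong before retrieving any proteins. Curation supports the assignment of a protein to a term, but the is_a links above that term can still be wrong. This release places glutamate-gated ion channels (GO:0004970) beneath GO:0015171. Glutamate opens these channels and inorganic ions pass through, so collecting every descendant turns correctly annotated receptors into false transporters.

List the root and its is_a descendants with their definitions and directly annotated proteins. For each term that contributes proteins, ask whether its definition requires an amino acid to cross the membrane. If it does not, trace its path to the root and find the faulty link. Subtract the misplaced term and all its descendants, which here means the GO:0004970 branch.

Match the remaining terms against direct annotations, since propagated tables may already contain the error. Retain any protein with separate, valid transport support. Finally, tabulate the set by family and domain to confirm that the receptors have gone and familiar carriers remain. How often other branches are misplaced is unknown, so read the definitions for each new class and release.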